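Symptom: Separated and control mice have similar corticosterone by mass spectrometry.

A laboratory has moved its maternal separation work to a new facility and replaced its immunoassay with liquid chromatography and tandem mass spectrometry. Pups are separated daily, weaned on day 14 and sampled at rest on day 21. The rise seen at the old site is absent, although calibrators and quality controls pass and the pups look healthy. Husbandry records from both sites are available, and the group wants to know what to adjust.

Likely cause: The weaning food may have changed with the move. Recovery gel that is low in protein and fat and lacks vitamins tends to lower weight and raise corticosterone when fed alone. Moistened chow leaves both near control values. Retuning the instrument or adding animals cannot recover a rise that the pups never had.

Remedy:

1. Compare the feeding records for product, formulation, amount, feeding window and access to chow. Get the composition sheets, because some gels are complete and recipes change. Even offering chow beside gel can weaken the response. If feeding matches, run stored samples on both assays.

2. Decide which model you need. For adequately nourished pups, use moistened complete chow, accept little or no resting rise, and consider measuring behavior or stress reactivity. For elevated corticosterone, gel alone is better supported, but report it as combined separation and nutritional stress, since malnutrition may contribute.

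3. If returning to gel, match the former regimen. A usual allowance is one cup for up to four pups and two for larger litters, renewed every two to three days.

4. Set humane endpoints that include failure to gain weight. Log any rescue chow as a change of treatment, and never substitute recovery gel for chow to improve growth.

5. Run several litters each of normally reared controls and separated pups on every candidate diet. Size the main experiment at roughly 16 × (SD/difference)² litters per group, where SD is the standard deviation among litter means. This gives 80% power at two-sided α = 0.05. Do not carry over the old effect, even reduced. A negligible pilot difference calls for another diet or outcome.

6. Add unseparated pups weaned early onto identical food if you intend to attribute effects to separation.

Verification: Graph hormone against weight for each diet and sex. Elevation only in small pups points toward nutrition but is not proof. Support is limited to one strain at day 21, and later weaning may lessen the diet effect.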